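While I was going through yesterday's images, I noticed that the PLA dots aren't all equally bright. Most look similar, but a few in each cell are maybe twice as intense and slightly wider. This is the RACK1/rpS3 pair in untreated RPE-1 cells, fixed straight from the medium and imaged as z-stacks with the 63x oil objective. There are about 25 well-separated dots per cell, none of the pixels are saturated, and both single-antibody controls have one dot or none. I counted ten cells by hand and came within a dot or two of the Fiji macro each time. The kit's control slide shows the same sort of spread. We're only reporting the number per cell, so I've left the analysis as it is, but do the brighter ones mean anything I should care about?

No, that spread is normal for PLA, and you're right to leave the analysis as it is. Each dot is a coil of DNA made by rolling-circle amplification, and these vary in length, compactness and the amount of fluorescent probe they bind. Brighter dots also look wider because more of their blurred edge rises above background. Occasionally two products will sit too close to resolve, but at 25 well-separated dots per cell that should have little effect on your counts.

Your checks cover what matters: the single-antibody controls are clean, nothing is saturated, the macro agrees with your hand counts, and the kit's slide shows the same variation. A dot that is twice as bright isn't evidence of two complexes or a stronger RACK1/rpS3 association, so keep counting each as one, with the same acquisition and detection settings across samples.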